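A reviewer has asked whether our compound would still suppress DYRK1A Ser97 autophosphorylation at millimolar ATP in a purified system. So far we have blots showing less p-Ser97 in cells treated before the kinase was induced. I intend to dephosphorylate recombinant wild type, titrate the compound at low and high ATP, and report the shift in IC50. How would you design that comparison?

An IC50 shift requires a working vehicle reaction, and yours would stay essentially blank. DYRK1A modifies Ser97 while it folds and does not appreciably do so again once mature.

Build Y319E for this experiment, or alternatively Y319D, and produce it in E. coli at 6 °C using a cold-shock vector, 1 mM IPTG and a 24-hour induction. The low temperature leaves Ser97 largely unmodified, and the acidic side chain stands in for the activation-loop phosphate thought to permit the reaction. Simply chilling wild type fails, even though ATP shifts its band. The same substitutions at Tyr321 make the protein aggregate.

Keep the purification cold and use 0.5 pmol of bead-bound kinase per 100 µl. After preincubation with compound, run parallel titrations at 100 µM and 1 mM ATP for two hours at 37 °C. Give each series its own vehicle and no-ATP controls. Subtract the no-ATP signal, divide by the similarly corrected vehicle signal, and fit four-parameter logistic curves.

Report the high-ATP IC50 divided by the low-ATP IC50, which may well exceed one. Present your wild-type cell data alongside it, because the mutant probably captures only some features of the folding intermediate.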